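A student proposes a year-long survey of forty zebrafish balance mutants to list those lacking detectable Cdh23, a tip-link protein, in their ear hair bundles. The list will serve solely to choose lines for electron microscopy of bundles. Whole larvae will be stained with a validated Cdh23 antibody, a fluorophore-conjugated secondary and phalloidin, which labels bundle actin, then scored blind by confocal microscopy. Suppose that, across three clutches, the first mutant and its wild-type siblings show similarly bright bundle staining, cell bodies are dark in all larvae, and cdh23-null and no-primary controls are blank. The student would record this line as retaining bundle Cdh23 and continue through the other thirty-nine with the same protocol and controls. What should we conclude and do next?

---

Before committing a year, let's see whether anything other than Cdh23 could be lighting up those bundles. Phalloidin is the obvious candidate, because it puts a great deal of fluorophore exactly where we are scoring, and some could bleed into the antibody channel. That would make every line with bundles look positive. But the no-primary larvae get phalloidin too, and they are blank, which also disposes of autofluorescence and a sticky secondary. Could the primary be binding some other bundle component? The blank cdh23 nulls, together with its validation, argue strongly against that.

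What about the dark cell bodies? Fixation and permeabilisation might leave an intracellular pool inaccessible, so I wouldn't infer that there is no Cdh23 inside the cells. That would matter for a survey of trafficking, but this one asks only about bundles, and the antibody evidently reaches them. If it failed to penetrate the ear in a later batch, the wild-type siblings would go dark as well.

Now, the secondary amplifies the signal, and confocal imaging can't resolve individual tip links, so similar brightness could conceal a modest reduction or protein that is present but not properly linked. Does that undermine the entry? The student is recording only that detectable Cdh23 remains in the bundle, which would still be true. The list won't capture every line with an interesting structural defect, but it isn't meant to.

Going the other way, a later mutant might look negative because it has lost its bundles altogether. Phalloidin already shows whether there are bundles to score, so that case will be recognisable. And a line listed because its bundles are damaged would simply go to electron microscopy, where that damage gets examined directly. Three clutches and blind scoring make a fluke or wishful reading unlikely for this first line.

None of these worries survives the existing controls and the narrow purpose of the list, so I'm quite confident the student is right. Record this line as retaining bundle Cdh23, and carry on through the other thirty-nine with the same protocol and controls.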